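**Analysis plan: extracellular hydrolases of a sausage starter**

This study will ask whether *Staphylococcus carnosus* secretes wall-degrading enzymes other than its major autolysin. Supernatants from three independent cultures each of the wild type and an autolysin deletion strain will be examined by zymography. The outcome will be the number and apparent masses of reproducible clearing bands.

Scoring on wild-type walls alone could undercount. Such walls miss AtlE in *Enterococcus faecalis* JH2-2, where autoclaved, poorly cross-linked cells expose it. The contributions of cross-linking, preparation and renaturation are unresolved, and transfer to *S. carnosus* needs checking.

We will therefore embed equal amounts of autoclaved wild-type and weakened cells, strain-matched where possible, in separate gels and renature for 72 hours. Each will be tested acid-stripped and unstripped, because in suspension stripping can make staphylococcal walls more digestible yet blocks AtlE completely. We will record blanks as "not detected" and count reproducible bands on any substrate.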